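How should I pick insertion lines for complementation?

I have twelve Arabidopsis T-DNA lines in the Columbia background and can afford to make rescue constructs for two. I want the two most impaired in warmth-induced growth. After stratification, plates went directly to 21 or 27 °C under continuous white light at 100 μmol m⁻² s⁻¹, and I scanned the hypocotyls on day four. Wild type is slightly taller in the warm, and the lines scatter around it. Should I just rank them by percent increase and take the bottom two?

Best answer: Repeat the assay before cloning. In seedlings warmed from germination under that much continuous light, the blue-light receptor CRY1 masks most of the response. Expect wild type to gain only about a fifth in length. A line missing half its response then differs so little from normal that noise could decide your ranking.

1. Set intensity, schedule and day length as one decision. To keep continuous light at 100 μmol m⁻² s⁻¹, grow all plates at 21 °C for four days, then move half to 27 °C for four more. Warm wild type should reach three to four times the control length. Alternatively, keep your schedule and dim to about 10, expecting roughly two and a half times. Both options also suit long days. With 8-hour days, a week at 150 can give about a tripling without cool pre-growth.

2. Pilot wild type and *cry1* at several intensities, and compare day lengths. The intensity guidance rests on narrow evidence, and 10 is not a proven optimum. Without long nights, a weak wild type beside a strongly responding *cry1* tells you to dim the lamps or add pre-growth.

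3. Regrow your lines with at least 30 seedlings per group in three biological replicates.

4. From mean lengths, calculate percent increase as 100 × (L27 − L21)/L21. Divide each line's increase by wild type's to get its relative response.

5. Check controls against your chosen regime. In the transfer assay, *pif4* should barely respond and *phyB* should keep about a third of the wild-type response. Expect *cry1* to fall below wild type in percent response in both the dim and transfer assays, although it would exceed wild type in your original conditions.

Now choose the two lines with reproducibly low relative responses. Inspect their absolute lengths first, because a line that is already tall at 21 °C can score low despite elongating substantially.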